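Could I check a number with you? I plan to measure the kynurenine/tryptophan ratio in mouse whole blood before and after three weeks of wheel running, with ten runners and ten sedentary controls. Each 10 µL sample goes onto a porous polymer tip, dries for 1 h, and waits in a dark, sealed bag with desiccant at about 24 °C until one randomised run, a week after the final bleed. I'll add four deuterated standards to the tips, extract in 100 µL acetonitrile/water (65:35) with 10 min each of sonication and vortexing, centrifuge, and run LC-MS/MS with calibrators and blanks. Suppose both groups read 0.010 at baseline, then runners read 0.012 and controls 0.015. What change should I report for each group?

The baseline tips will wait four weeks and the final ones only one, so could storage create that rise? To explain the controls, the older tips would have to lose a third of their kynurenine relative to tryptophan in those extra three weeks. Both compounds are reasonably stable when dry, dark and desiccated, so that is very unlikely. Both groups also share the same storage schedule, so any small drift wouldn't produce the gap between them.

Report a rise of 0.002 (20%) in runners and 0.005 (50%) in controls, with confidence intervals from the paired per-mouse changes. The ratio rose by 0.003 less in the runners.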